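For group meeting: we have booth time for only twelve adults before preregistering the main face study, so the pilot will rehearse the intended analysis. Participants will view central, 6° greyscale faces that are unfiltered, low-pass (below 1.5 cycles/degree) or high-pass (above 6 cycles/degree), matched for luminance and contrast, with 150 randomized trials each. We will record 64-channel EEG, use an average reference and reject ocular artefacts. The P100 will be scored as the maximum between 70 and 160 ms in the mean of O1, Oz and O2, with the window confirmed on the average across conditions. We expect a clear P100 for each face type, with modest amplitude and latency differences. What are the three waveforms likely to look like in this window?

With 150 trials per condition, even losing a fifth leaves me about 1 µV of noise per person, assuming 10 µV in single trials. Twelve adults should show the basic shapes. Randomization handles drift, and luminance and contrast are matched.

But does equal contrast mean I am measuring the same component each time? Across 6°, the low-pass faces contain information below 9 cycles per face, and the high-pass faces only detail above 36. Coarse structure drives an early occipital positivity well, so I expect a P100 for low-pass and unfiltered faces. Fine, central detail strongly drives foveal striate cortex, whose onset response tends to be negative near the occipital pole. That negativity grows and gets later as spatial frequency rises, and above 6 cycles/degree it could occupy roughly 80 to 120 ms. Contrast matching boosts the normally weak fine detail, so it should reinforce this response.

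Could the montage spare me? O1, Oz and O2 sit over that negativity, and an average reference will not remove something so focal. Upper and lower field contributions partly cancel with central viewing, but I cannot count on that at the pole. A lateral P100 might survive while my three channels go negative.

The maximum between 70 and 160 ms would still return a number, perhaps from the window edge or a later rebound, and I could mistake that for a shifted P100. The average across conditions would not protect me, because two positive waveforms could hide the third.

So I expect clear positive peaks around 100 to 120 ms for unfiltered and low-pass faces. For high-pass faces, I expect a negative-going deflection near 100 ms, with any positivity weak or late, perhaps at 130 to 160 ms. Results vary across labs, though, so I cannot rule out a clear high-pass P100, even an earlier or larger one. I would run the pilot, but inspect each condition's waveform and scalp map before preregistering a common P100 score.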